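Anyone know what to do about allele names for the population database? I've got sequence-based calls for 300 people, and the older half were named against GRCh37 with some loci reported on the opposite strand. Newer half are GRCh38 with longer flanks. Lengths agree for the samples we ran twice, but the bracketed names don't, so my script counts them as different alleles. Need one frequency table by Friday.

Rename everything from the sequences, because bracketed names depend on strand and reporting range. Put both sets on the GRCh38 forward strand, reverse complementing where needed, and trim each locus to the range both assays cover. Count identical trimmed sequences, then label them with one version of STRNaming, following the ISFG recommendations.

Your duplicate samples should now match exactly, so check those first and count each person once. Keep the original length allele in its own column, since trimming can remove flanking indels, and state the coordinates with the table.

If you only have names for the older half, expand them using the old software's conventions and compare just the repeat region. Any locus still unresolved on Friday can go in with length-based frequencies, marked as such.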